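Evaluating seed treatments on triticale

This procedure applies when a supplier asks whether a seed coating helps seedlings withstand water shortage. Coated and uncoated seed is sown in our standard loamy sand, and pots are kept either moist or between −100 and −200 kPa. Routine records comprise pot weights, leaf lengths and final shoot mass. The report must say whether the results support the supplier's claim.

1. Probe moist and dry pots with a 2 mm, 30° cone penetrometer. Drying can take even loose loamy sand to about 1 MPa, and 0.75 MPa is enough to stunt fully watered wheat. An apparent drought benefit could therefore be a changed response to hard soil.

2. Relate resistance and matric potential to water content. Pot weights then reveal both stresses, which arrive sooner if the coating produces larger seedlings.

3. Measure root diameter under equal nitrate supply. Impedance and nitrate both increase it, while water stress alone generally does not.

4. Sow both seed lots in sand columns standing in nutrient solution, with the water table 30 cm down. Apply about 17 kg on a 14 cm disc, or a foam dummy. This gives roughly 0.75 or 0.2 MPa without withholding water.

5. Compare stressed-to-control ratios, because plant size differs greatly between systems. A similar benefit in both points to impedance.

6. If the columns are omitted, claim only a benefit in drying soil. The reasoning rests on limited wheat evidence, so triticale needs its own check.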